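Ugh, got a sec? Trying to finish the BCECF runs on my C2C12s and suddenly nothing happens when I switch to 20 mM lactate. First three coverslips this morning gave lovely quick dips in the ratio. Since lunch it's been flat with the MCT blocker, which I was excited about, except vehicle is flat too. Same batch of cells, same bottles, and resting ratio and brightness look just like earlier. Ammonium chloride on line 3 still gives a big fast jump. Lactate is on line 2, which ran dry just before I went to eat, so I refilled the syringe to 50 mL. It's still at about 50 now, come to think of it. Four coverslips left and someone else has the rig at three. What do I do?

Line 2 is probably airlocked from running dry. The syringe hasn't dropped, so lactate isn't reaching your cells.

1. Disconnect line 2 at the manifold, open its valve and push solution to waste with a plunger until the bubbles clear.
2. Check that it flows unaided, then reconnect and flush with no cells in the chamber. If it won't flow, check the stopcock and pinch valve, or use a spare, rinsed line.
3. Try lactate on the mounted coverslip, if it hasn't seen blocker, and look for the dip.
4. Run your remaining four as two vehicle and two blocker, vehicle first, ideally with a lactate pulse before and after treatment.

Exclude the flat runs since lunch, because they haven't tested the blocker. It may still work!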